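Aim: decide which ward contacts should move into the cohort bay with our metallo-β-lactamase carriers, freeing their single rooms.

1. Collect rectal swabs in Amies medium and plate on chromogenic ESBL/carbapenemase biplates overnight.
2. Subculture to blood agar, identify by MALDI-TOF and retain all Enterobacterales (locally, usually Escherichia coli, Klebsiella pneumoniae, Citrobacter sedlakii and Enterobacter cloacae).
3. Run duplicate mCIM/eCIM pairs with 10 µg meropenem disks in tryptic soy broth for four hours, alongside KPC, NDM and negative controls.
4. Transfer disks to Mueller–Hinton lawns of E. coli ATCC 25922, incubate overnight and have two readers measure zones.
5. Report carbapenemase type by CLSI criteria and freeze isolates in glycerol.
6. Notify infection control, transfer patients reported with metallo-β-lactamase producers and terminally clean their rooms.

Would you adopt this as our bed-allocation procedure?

A wrong result here could put a patient beside carriers of an organism they do not have, so we need to ask what a positive actually proves. The mCIM shows that meropenem was inactivated, and the eCIM shows that EDTA reduced that inactivation. We infer a metalloenzyme without identifying one.

For strong producers, that inference usually holds. However, EDTA also disturbs the outer membrane and growth, so weak inactivation by a serine enzyme might diminish enough to mimic a metalloenzyme. Citrobacter sedlakii is a particular concern because it carries a chromosomal class A β-lactamase, Sed-1, and we retain isolates from the ESBL side of the plate. Enterobacter overproducing AmpC can also give misleading mCIM results. I cannot say how often either would be miscalled locally, but duplicates and second readers would simply reproduce a biological error, and the KPC and NDM controls would not expose it.

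The reverse error occurs when a serine carbapenemase masks an accompanying metalloenzyme. That patient would remain in a single room, so it matters less for this decision. Likewise, a swab that misses carriage does not trigger a transfer. The disks, incubation and indicator strain are standard and need no alteration.

Even a correct result leaves a problem, though. NDM, VIM and IMP all read alike, so we could mix patients who then exchange different resistance genes. A patient with an NDM isolate and a separate KPC isolate would also qualify for transfer under step six.

I am fairly sure the risk of harmful misallocation is too high as written, so I would adopt the procedure with two changes. First, confirm mCIM-positive isolates by PCR or immunoassay covering NDM, VIM, IMP, KPC and OXA-48-like enzymes before anyone moves. Second, transfer only patients whose full confirmed carbapenemase profile matches the bay's, leaving discordant or unconfirmed cases in their single rooms.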